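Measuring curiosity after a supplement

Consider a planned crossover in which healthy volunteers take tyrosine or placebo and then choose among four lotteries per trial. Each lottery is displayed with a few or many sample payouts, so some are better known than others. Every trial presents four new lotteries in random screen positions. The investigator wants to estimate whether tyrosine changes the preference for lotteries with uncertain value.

Data like these arise as people weigh an option's apparent worth against how little they know about it. When the same options return, people also tend to repeat earlier choices, and the description of that tendency can matter. In healthy adults choosing among four persistent options with drifting rewards, tyrosine's estimated effect on exploring less-known options is near zero with a bonus for the previous choice. It becomes a borderline decrease with a better-fitting, fading record of all past choices.

Here, however, each lottery appears once and its position is random. No option carries a choice history, and a favourite button cannot systematically select the uncertain lottery. The ordinary analysis is appropriate.

Calculate each lottery's expected payout μ and uncertainty U from its displayed samples. Make choice probability proportional to exp[β(μ + φU)], where β measures consistency and φ measures attraction to uncertainty. Fit all volunteers hierarchically, allowing tyrosine to shift both parameters within each person. Report the shift in φ with its interval.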